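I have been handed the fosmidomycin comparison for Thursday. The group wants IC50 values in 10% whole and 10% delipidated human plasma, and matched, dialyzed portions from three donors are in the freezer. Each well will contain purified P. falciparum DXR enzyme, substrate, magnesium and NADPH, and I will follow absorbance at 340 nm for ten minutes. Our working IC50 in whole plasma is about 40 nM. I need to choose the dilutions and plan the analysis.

I will center both dilution series on the existing 40 nM value, as I normally would for a drug that barely binds plasma proteins.

That choice would be wrong for a parasite growth assay. Living blood-stage parasites can phosphorylate prenols from their surroundings and keep prenylating proteins when fosmidomycin blocks synthesis. Even 10% plasma protects them, probably by providing geranylgeraniol. There I would tentatively plan for a threefold lower IC50 after delipidation, and I would count neither stripped plasma nor lipid-rich albumin as free of salvage.

My wells, however, contain purified enzyme, and the signal is its own consumption of NADPH. Salvage keeps a cell going by supplying material downstream of DXR. It does not restore the inhibited reaction, so it cannot shift these curves. The ordinary procedure applies.

1. I will prepare one twofold drug series, giving final concentrations from 2.5 to 640 nM, and use it for both plasma preparations.
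2. I will hold enzyme, substrate, cofactors, pH, temperature and preincubation time constant.
3. For each plasma portion, I will include drug-free wells to define full activity and substrate-free wells to measure background NADPH loss.
4. I will run each donor's pair on the same plate in triplicate, start the reactions with substrate, and take slopes from the linear part of each trace.
5. I will subtract background, normalize to the matching drug-free rate and fit the curves, widening the range if either plateau is missing.
6. I will divide the whole-plasma IC50 by the delipidated IC50 for each donor and report the geometric mean with its spread.

I expect ratios near one. If they differ, I will look for optical interference or solvent carryover first. There is no reason to add a prenol rescue arm, so I can book the reader and use our standard plate map.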